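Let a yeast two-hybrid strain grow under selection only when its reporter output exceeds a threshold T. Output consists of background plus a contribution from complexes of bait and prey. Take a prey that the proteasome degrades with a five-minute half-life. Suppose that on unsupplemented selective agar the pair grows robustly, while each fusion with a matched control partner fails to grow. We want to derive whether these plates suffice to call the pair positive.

Call the pair positive using the ordinary plates. Write output as R = b + aC, where b is background, C is the amount of complex and a is output per complex. Rapid degradation can lower C until R falls below T, which is why a negative with an unstable partner deserves a retest with MG-132, DMSO and SDS. Here the controls establish b < T, and the pair establishes b + aC > T. It follows that aC > 0, whatever the degradation rate. Record a specific signal and keep using unsupplemented agar.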